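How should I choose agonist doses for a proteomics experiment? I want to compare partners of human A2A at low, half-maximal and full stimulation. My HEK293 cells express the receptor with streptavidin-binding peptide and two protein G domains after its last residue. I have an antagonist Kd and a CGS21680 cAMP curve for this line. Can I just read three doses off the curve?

Fix the construct before choosing doses. That cassette on the A2A tail pushes the cAMP curve about twentyfold to the right even with a normal Kd, so you would be cataloguing partners of an impaired receptor. Rebuild it as two protein G domains, TEV site, streptavidin-binding peptide, then receptor. The N-terminus tolerates this despite lacking a signal peptide. In about three clones, compare full curves with untagged lines of similar Bmax. When EC50(tagged)/EC50(untagged) is close to one and the maxima agree, take your doses from the new curve.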